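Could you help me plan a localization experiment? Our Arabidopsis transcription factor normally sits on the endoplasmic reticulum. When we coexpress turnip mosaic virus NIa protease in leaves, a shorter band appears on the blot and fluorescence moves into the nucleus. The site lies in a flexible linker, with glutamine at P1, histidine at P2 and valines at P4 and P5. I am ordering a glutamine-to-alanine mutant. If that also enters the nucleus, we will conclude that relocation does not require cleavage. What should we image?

Bands like yours arise when the protease grips several residues around a bond, strongly preferring valine at P4, four residues before the cut, and a small residue at P1′, just after it. Glutamine is usual at P1, but other residues are occasionally tolerated. Your new alanine could therefore become P1′ for a cut after the histidine, anchored by the valine now at P5. The factor would still be released, and you would wrongly conclude that it moves without cleavage. Settle this before imaging.

1. Write out the mutant from P8 to P3′ and slide the cut one and two residues each way.
2. Flag every register with valine at P4 and alanine, serine, glycine or threonine at P1′, even without glutamine at P1. Asparagine at P6 or a basic P2 adds suspicion. Your mutant is flagged one residue upstream.
3. Change both P2 and P1 to alanine, which removes the histidine that would serve as the shifted P1. Rescan for newly created sites.
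4. Tag the wild type, single mutant and double mutant at both ends, since one fragment may barely accumulate. Express each with active and inactive protease, and run separately expressed fragments as size markers.
5. Accept a mutant only if fragments are absent. A stronger full-length band can simply mean partial cleavage.
6. Image the accepted mutant beside the wild type with both forms of the protease. Relocation without detectable fragments would then support your conclusion.

The shifted cut is an inference from limited evidence, and the double substitution is not guaranteed, so your own blot must decide. If the single mutant is cut, expect fragments that look like the wild-type ones. Locating a one-residue shift requires terminal sequencing or mass spectrometry.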